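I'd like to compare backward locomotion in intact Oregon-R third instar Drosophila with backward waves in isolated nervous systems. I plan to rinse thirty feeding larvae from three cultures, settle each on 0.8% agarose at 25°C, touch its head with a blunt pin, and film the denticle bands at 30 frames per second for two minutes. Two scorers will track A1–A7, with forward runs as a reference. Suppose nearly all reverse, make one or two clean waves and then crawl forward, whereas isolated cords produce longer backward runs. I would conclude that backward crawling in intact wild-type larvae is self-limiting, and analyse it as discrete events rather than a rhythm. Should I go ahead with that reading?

Picture what happens to the larva when the pin arrives. Its head receptors fire, it makes a backward wave, and within roughly a second or two it is clear of the object. Now it is on open agarose with nothing touching its head. We film for two minutes, but the reason to retreat has disappeared almost immediately.

We would therefore expect one or two waves under either of two explanations. The backward circuit might shut itself down, or it might cycle for as long as it is driven and have simply lost its input. The isolated cord cannot settle this, because it lacks normal sensory feedback and may drift into prolonged states of activity. Its longer runs suggest that the circuit can repeat, but we have changed both the preparation and the drive.

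Could handling explain the short runs instead? Rinsing and removal from food may encourage forward searching, but the larvae have time to settle, and normal forward runs would argue against injury or poor traction. Missed waves are also unlikely, since a wave lasting roughly a second spans about thirty frames, enough to follow its direction across A1–A7. The counts should be sound, but they describe the response to one brief touch.

I would not adopt the self-limiting reading yet, as I am fairly confident it risks mistaking the end of the stimulus for a limit of the animal. We should add one condition in which the reason to retreat persists, reapplying the pin to the head as the larva withdraws so that contact is nearly continuous for roughly twenty seconds. If regular backward waves continue without being locked to individual contacts, we should analyse them as a rhythm. If larvae still stop after one or two while visibly responding to the pin, the discrete-event reading becomes much more defensible for touch-evoked reversal.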